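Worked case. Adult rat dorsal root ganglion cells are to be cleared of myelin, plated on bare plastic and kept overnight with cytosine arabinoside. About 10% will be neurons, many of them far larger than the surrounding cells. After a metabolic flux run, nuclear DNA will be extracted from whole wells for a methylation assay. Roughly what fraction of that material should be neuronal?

A pooled measurement from cells of very different sizes invites caution about reasoning from counts. A minority can dominate a total, provided that each of its members supplies much more than the others do. That appears to happen during the flux run: non-neuronal cells in these cultures can add very little to oxygen consumption or acidification, probably because they are so small, and sister wells with the neurons washed out are the way to verify it.

The material wanted here, however, is nuclear DNA. A large diploid neuron and a small diploid glial cell each hold two copies of the genome, whatever their volume or metabolic rate. Counting is therefore the right method. Expect about 10% of the DNA to be neuronal, and report the methylation result as that of a mainly non-neuronal mixture.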